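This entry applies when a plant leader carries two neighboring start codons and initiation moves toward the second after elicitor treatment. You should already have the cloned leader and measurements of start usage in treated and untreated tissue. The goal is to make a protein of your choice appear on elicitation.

1. Keep the entire leader to preserve switching, and begin your protein at the second start.
2. Both strengthen the first start's context (adenine-rich, purine at −3) and insert about 15 nucleotides between the starts. Resting ribosomes otherwise slip through, and either change alone can leak. Induction can survive both.
3. Make the intervening length indivisible by three, so ribosomes captured at the first start read the wrong frame. Avoid intervening starts or decoy-frame stops.
4. Immunoblot mock and elicited samples, because support comes from a single leader.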